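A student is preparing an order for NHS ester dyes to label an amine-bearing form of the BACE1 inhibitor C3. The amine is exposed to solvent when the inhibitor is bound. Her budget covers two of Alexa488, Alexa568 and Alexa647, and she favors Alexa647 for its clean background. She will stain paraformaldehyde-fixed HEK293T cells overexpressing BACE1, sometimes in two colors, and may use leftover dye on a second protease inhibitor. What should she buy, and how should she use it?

She should buy Alexa488 and Alexa568, and make Alexa488-C3 her main probe.

**Question 1. Why pass over the dye with the cleanest background?**

An exposed amine does not make the attached dye irrelevant to binding. Relative to plain C3, the Alexa488 and Alexa568 conjugates gain roughly an order of magnitude in potency and the Alexa647 conjugate loses about as much, which puts them more than 100-fold apart. Most important for her, Alexa647-C3 fails on cells already fixed with paraformaldehyde, even though it stains live overexpressing cells. The other two work on both.

**Question 2. How should she stain her cells once the conjugates are purified?**

She should fix the cells for 15 minutes with 4% paraformaldehyde and give them three PBS washes. One coverslip should then be preincubated with 2 µM unlabeled C3 as a specificity control. Her starting condition is 100 nM Alexa488-C3 for 15 minutes at room temperature. For two colors, she should include 300 nM Alexa568-C3 and watch for extra dye accumulation. After washing, she should image all coverslips alike and count as specific the signal that unlabeled C3 prevents.

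**Question 3. How should she choose a dye for the second inhibitor?**

The order of dyes on C3 may not carry over, so she should let that inhibitor's own results decide. She should label small portions and assay each beside the unlabeled compound, using one method throughout because apparent affinity depends heavily on how it is measured. Next she should stain live and fixed target-expressing cells in the same way, with and without unlabeled inhibitor added first.

Blockable staining confined to live cells means trying another dye. No blockable staining, together with reduced potency, means trying another dye or linker. Staining that ignores the competitor calls for less probe and an image of unstained cells. When a conjugate gives blockable staining both live and fixed, she should take it on to endogenous material with a knockout control.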